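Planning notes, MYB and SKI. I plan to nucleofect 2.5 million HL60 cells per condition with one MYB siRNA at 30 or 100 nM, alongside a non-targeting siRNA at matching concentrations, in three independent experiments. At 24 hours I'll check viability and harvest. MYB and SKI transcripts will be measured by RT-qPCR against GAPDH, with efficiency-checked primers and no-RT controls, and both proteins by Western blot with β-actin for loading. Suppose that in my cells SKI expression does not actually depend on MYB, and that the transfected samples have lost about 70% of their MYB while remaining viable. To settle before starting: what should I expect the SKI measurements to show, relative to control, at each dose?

SKI mRNA and protein should both be about the same as in the matching non-targeting control, at 30 nM and at 100 nM. Relative expression should sit near 1, with no consistent dose trend, while MYB falls to about 0.3.

If SKI does not depend on MYB, removing MYB gives it no reason to move. The stress of nucleofection and the general burden of siRNA are shared with the control at each dose, and the cells remain viable, so loss of material from dying cells should not distort the comparison.

With only one siRNA, could a partial sequence match lower SKI anyway? The non-targeting control would not reveal this, since its sequence is different, and seed-mediated silencing is more likely at 100 nM. However, this particular siRNA would need an effective site in SKI, or would have to repress one of its regulators enough to show within 24 hours. Seed effects touch a small minority of expressed transcripts, mostly weakly, and nothing here suggests that SKI is among them. A second siRNA would be needed to attribute a fall in SKI to MYB, but there is no reason to predict such a fall.

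In the qPCR, a 70% loss of MYB transcript corresponds to a ΔΔCt of about 1.7 cycles, assuming near-perfect efficiency. The SKI ΔΔCt should scatter around zero, by roughly 0.3 cycles or 20–25% in expression, across the three experiments. On the blots, the MYB band should be clearly weaker and the SKI band essentially unchanged relative to β-actin.

I will run the experiment as planned, normalising each dose to its own control. That pattern would mean that a 70% reduction in MYB has no detectable effect on SKI in HL60 cells at 24 hours.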